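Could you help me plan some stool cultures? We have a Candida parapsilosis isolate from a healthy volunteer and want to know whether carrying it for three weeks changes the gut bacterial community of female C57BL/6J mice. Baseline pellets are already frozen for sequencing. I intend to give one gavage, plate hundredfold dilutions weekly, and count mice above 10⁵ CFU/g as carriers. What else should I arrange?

Stool colonies come both from inoculum passing through and from yeast living in the gut, so carriage shows as a late plateau. Resident bacteria can keep that plateau far below your cutoff, and raising it with antibiotics would alter the community you are sequencing.

My guide is C. glabrata, which can last three weeks in untreated mice near 10³ CFU/g of cecum. That rests on one facility. Elsewhere it can vanish within days, for unknown reasons, and your species needs its own pilot.

Keep several cages on standard chow and plain water, with separate saline controls. The C. glabrata dose, 10⁸ cells once, is only a starting point. Sample on days 1 and 3, then twice weekly, and culture the cecum on day 21.

Drop the cutoff and plate undiluted homogenate on chromogenic agar. Divide colonies by the grams of sample actually plated. Spreading 0.1 mL from 50 mg in 1 mL detects 200 CFU/g.

Continue if most mice plateau and remain positive, with negative controls. If not, check viability and sensitivity, but be ready for true clearance.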